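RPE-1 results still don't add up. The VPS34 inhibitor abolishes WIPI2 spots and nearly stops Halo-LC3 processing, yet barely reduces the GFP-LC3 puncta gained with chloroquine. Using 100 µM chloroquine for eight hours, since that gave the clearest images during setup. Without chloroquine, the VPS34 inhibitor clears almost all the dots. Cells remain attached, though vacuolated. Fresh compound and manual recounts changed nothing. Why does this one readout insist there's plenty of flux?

Those puncta probably aren't reporting flux. The exposure giving the clearest images can also produce nonautophagic dots. High-dose chloroquine drives LC3 lipidation onto swollen single-membrane endolysosomes (CASM), which needs neither VPS34 nor WIPI2. That fits your vacuoles, so trust the Halo result.

1. Repeat with 100 nM bafilomycin for two hours instead of chloroquine, with and without VPS34 inhibitor pretreatment. Bafilomycin blocks degradation without inducing CASM, so the puncta gain should now largely disappear with the inhibitor.
2. Time either blocker against vehicle in wild-type and FIP200-null GFP-LC3 cells (ATG5 or ATG7 loss would hide CASM). Choose an exposure where only wild type gains puncta, even if submaximally. If none exists, change dose or drug.
3. To confirm CASM, stain chloroquine-treated cells for LAMP1, looking for LC3-rimmed vacuoles. Adding bafilomycin alongside chloroquine should suppress the inhibitor-resistant puncta.
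4. If dots persist, check for GFP-LC3 aggregates using the nonlipidatable G120A mutant.

For genetic proof, ATG16L1 K490A in a knockout background disables CASM while sparing canonical autophagy.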